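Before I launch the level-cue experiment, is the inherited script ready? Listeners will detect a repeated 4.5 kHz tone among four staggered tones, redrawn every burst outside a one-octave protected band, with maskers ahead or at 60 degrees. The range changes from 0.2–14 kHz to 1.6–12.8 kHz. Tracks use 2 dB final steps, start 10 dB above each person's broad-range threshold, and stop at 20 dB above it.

These settings assume that pulling the same few distractors in towards the target leaves the task much as it was. Yet when success depends on telling a target from changing company, closer company can do much more harm than its energy explains. The target probably ceases to stand out, though the mechanism isn't established.

Here the available width falls from about five octaves to two, so density predicts only about 4 dB. If listeners also lose their easy separation of tone from masker, my tracks will start below threshold and pile up at the ceiling. Clipped co-located thresholds would understate both masking and any spatial release.

The script isn't ready. With this sort of masker, keeping three octaves around the signal can raise thresholds by roughly 20 dB and produce as much masking as tones inside the protected band. I'll provisionally shift both start and ceiling up by 20 dB, within safe output. Then I'll refine them from each listener's threshold with four tones within a third of an octave of the signal, at matching level and timing. I'll measure quiet thresholds, interleave the ranges, and calculate release within each. Heavy masking needn't bring release at these high frequencies, so I'll make sure the separated tracks have the same headroom.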